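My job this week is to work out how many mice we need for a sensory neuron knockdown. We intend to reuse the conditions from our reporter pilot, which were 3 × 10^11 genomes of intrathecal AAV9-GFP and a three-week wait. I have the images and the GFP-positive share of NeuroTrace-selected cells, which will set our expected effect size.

I should recheck the pilot for uncounted neurons and injury before calculating power. At this dose, very green neurons can lack NeuroTrace, and satellite cell nodules can stand where neurons died. I'll find nucleated GFP-positive neurons that were never selected, add them to both the positive and total counts, and compare each mouse's old and new percentages. That unvalidated correction may change little. Blind scoring for nodules on neighboring hematoxylin and eosin sections could matter more, because if delivery kills neurons, my estimate covers only survivors and we should reconsider the dose.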